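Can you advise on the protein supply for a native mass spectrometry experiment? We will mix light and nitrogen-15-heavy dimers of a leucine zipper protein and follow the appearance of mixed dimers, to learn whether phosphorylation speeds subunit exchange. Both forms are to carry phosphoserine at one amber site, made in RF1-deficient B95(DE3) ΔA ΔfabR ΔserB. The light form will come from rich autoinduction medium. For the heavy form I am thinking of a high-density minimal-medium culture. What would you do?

Make the heavy form at low density in complete labelled medium at 37°C, and harvest about 4 hours after induction. High-density labelling in your strain gives good amounts of full-length reporter, of which as much as 90% has no phosphate. You would risk measuring exchange between phosphorylated light subunits and largely unmodified heavy ones. The light preparation can stay as planned, because rich autoinduction gives high phosphorylation in this strain despite its density.

For the heavy batch, grow about 10 colonies overnight at 37°C in 25 mL of selective ZY non-inducing medium. Seed 100 mL of labelled Celtone with 1 mL, in a 500 mL baffled flask at 200 rpm. Add 0.11 mM IPTG at an OD600 near 0.8. This largely restores phosphorylation, to roughly 80–90% or better.

As the zipper is a new target, rehearse on a small scale in unlabelled Celtone. Nearly all the purified protein should trail an unphosphorylated control on a Phos-tag gel. Once it does, grow the heavy batch identically and use it for the mixing series.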